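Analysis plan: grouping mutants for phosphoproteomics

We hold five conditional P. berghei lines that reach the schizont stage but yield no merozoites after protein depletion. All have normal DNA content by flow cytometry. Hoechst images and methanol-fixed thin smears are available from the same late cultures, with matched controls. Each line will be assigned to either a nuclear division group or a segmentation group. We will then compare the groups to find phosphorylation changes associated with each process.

The natural first move is to assign every line with plentiful Hoechst spots to the segmentation group. That could mix the groups, because segregated chromosome sets can share an undivided nucleus. We will therefore score Hoechst foci and Giemsa nuclei separately, comparing the fraction of schizonts above ten with controls for each stain. Lines with many foci but few nuclei will provisionally join the division group. Only lines normal on both counts will join the segmentation group. Since Giemsa can merge crowded nuclei, envelope imaging will precede final assignment.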